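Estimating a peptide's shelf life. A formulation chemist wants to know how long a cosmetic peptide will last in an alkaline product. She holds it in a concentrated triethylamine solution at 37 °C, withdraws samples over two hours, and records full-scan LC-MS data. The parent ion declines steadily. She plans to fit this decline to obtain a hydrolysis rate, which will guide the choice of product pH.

Loss of the parent ion need not be hydrolysis. Trialkylamines, including new or distilled stocks, can supply aldehydes that modify N-termini, adding 12, 26 or 40 Da for trimethylamine, triethylamine or tripropylamine. Counting that conversion as hydrolysis would understate shelf life. First extract the signal at the parent m/z plus 26.016 divided by the charge. Then repeat the incubation at matched pH, using base mixed with 7–9 mol% n-propylamine for 20 minutes at room temperature beforehand. The adduct's contribution varies with conditions, so confirm that it has disappeared before fitting the rate.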